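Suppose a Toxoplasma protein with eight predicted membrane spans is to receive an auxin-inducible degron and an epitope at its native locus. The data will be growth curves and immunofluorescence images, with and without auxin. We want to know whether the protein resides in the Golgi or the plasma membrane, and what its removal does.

Each image arises after a fusion protein is made, folded, transported and stained. It therefore shows where most of that fusion accumulates. A growth curve shows only whether the cells have enough function to multiply.

Normal growth thus cannot certify location. Indeed, one putative Toxoplasma transporter appears misplaced with mAID-3HA in healthy parasites, although the same terminus accepts small tags. A little correctly delivered protein might sustain growth, but the shift's cause and frequency are unsettled.

To expose a shift, we must vary the tag while holding the stage constant. Build a small-epitope knock-in and image it alongside the untreated degron line at matching stages, with Golgi and plasma membrane markers. Include a long exposure, since a bright pool can overshadow a faint one.

Depletion is a separate claim, requiring normal untreated growth and shape, efficient degradation, rescue by a degron-free copy and agreement with an independent knockdown.

Matching images give no sign of a degron-specific shift. Given conflicting images, provisionally assign the compartment from the small tag and study loss of function with the validated degron.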